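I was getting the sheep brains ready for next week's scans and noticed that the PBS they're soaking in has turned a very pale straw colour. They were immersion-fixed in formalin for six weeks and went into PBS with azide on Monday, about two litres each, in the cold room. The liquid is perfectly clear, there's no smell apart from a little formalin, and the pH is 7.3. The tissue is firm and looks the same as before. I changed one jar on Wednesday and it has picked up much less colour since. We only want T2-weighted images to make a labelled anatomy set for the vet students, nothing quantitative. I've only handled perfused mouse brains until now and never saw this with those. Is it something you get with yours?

That pale straw colour is normal for immersion-fixed brains, and yours sound fine. Unlike perfused mouse brains, they still contain their blood, so a little pigment and other soluble material leaches into the buffer. Clear liquid, steady pH, firm tissue and less colour after a change all fit ordinary washout, and it won't affect your images.

Carry on as planned, changing the PBS in all the jars once or twice more, since removing formalin improves the T2 signal. For the scans themselves:

- Let the brains reach room temperature overnight, so the contrast doesn't drift as they warm.
- Rock them gently under the liquid to release air from the sulci and ventricles, as bubbles are the likeliest blemish on a teaching set.
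- Wedge each in a snug plastic container so it can't vibrate. PBS is fine and gives a bright surround much like CSF, while Fomblin gives a black background if you prefer that for labelling.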